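A food microbiologist would naturally assume that if her reference Listeria isolate carries a lineage marker, its closest relatives will too. Yet near-identical isolates can lack that gene, probably because mobile elements delete it. If she discards everything that tests negative by PCR, she throws away true matches.

A microscopist assumes that a membrane dye shows all membranes. But DiI can barely fill the thin tubules that an overexpressed protein induces, possibly because it partitions unevenly, and so he undercounts them. Each has taken a test for one variety as a census of all.

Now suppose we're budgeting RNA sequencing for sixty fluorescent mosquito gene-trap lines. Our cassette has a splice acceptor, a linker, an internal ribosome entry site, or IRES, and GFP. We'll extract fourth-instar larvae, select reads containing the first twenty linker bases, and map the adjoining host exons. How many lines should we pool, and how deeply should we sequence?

Notice that any estimate assumes our selection rule sees every kind of fusion message. Those twenty bases are our lineage marker, and messages without them are our unstained tubules. Such messages can arise: a trap may fluoresce nicely while splicing bypasses the designed acceptor for a cryptic one just before the reporter, taking out linker and IRES. We know that from one mosquito construct, without a reliable frequency. If ours behaves that way, we'd find few junctions, blame the depth, and pay for more reads that our search would also ignore.

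Unlike the microscopist, we need no new reagent, only a different query. Search both orientations for the opening bases of GFP's coding sequence, enough to have no genomic match, and require a GFP mate. Walk upstream until the cassette match stops, trim, and map what's left. Begin with long reads and a small pool, because 50-base reads from large pools leave most events unresolved. Then set the remaining pools and depth from the number of real junctions that this reporter-anchored search recovers.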